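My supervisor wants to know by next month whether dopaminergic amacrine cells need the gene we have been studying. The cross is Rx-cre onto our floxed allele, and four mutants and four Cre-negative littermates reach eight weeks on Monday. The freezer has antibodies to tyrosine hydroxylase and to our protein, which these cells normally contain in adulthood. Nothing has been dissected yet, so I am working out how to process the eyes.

The natural first move is to cut dorsoventrally through the disc and count stained somata. That would catch very few of these sparse cells. Worse, it would bypass nasal retina, where Rx-cre can delete completely, and sample areas where some progenitors escape. An essential gene could come out looking merely helpful.

Instead I'll prepare wholemounts, marking dorsal before each eye comes out and recording which side it came from. Staining for our protein will show me the fully deleted zone, which I'll draw with the tyrosine hydroxylase channel hidden. I expect it to be nasal, but one colony's pattern is too little to rely on.

Next I'll count every dopaminergic cell in each retina, tallied by quadrant. Nasal mutant versus nasal control is the real test, assuming my map agrees, and the whole-retina total goes alongside it. Partner eyes can be sectioned nasotemporally for an independent marker.

Last, I'll inspect the survivors for our protein. Positive ones dodged recombination, whereas negative ones would mean that the type can manage without it.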